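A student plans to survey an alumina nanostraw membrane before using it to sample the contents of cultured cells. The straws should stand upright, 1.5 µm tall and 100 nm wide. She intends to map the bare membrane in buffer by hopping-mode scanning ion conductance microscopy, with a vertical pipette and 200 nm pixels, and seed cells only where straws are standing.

Question 1. Would a flat map justify rejecting a region?

No. Bare, sharp porous silicon needles a few micrometres tall disappear from vertical scans at this pixel size, although one might expect them just to look wider. Alumina straws may or may not behave alike, but their steep, narrow shape calls for a test.

Question 2. How can she test vertical scanning?

She scans a spare cell-free patch of known height, preferably with pixels no larger than 25 nm and the smallest stable current drop as setpoint. She then compares it with untouched neighbours by electron microscopy or tilted scanning. Only full-height, undamaged straws count as a pass, and a pass covers only the settings tested.

Question 3. What should she do if the test fails or she skips it?

She should incline the pipette and its hopping axis to about 33° above the membrane. She should plan hops above 1.5/sin 33°, or 2.8 µm, and shadows near 1.5/tan 33°, or 2.3 µm. Raw images need slope correction and then rotation. She should choose her seeding regions from those tilted maps.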